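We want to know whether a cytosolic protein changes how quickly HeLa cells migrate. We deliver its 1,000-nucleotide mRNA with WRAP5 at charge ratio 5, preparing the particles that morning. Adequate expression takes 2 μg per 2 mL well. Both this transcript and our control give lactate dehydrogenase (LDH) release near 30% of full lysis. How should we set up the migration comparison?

Normally you would subtract the control's effect, but that still compares injured cells. LDH escapes through damaged membranes, and both transcripts cause leakage, implicating delivery. Free peptide is probably responsible and may dwindle during storage, so identical recipes can become gentler with age.

Therefore, keep both preparations, already mixed, at 4 °C for 30–90 days. Expect much less leakage with useful expression. Because evidence is limited, compare aged and fresh particles on one plate and one blot. Measure migration with the aged batches if LDH falls and expression remains adequate.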